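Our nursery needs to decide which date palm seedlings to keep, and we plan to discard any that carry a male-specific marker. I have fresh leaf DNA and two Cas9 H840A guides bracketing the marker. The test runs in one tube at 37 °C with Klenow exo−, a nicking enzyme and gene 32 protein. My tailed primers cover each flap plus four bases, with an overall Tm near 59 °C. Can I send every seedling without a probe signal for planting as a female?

In these reactions, the first copies apparently end where the opposite Cas9 sits, so the other primer can bind them only with bases extending beyond its flap. Four bases will not hold, especially with gene 32 protein present, and males could therefore pass as females. Before sorting, lengthen each 3′ overhang to roughly 15–25 bases, until its nearest-neighbor Tm exceeds 50 °C with the tail and flap segment excluded. The flap segments can stay unchanged. Accept a blank as female only when the extract is amplifiable and known males test positive alongside it.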